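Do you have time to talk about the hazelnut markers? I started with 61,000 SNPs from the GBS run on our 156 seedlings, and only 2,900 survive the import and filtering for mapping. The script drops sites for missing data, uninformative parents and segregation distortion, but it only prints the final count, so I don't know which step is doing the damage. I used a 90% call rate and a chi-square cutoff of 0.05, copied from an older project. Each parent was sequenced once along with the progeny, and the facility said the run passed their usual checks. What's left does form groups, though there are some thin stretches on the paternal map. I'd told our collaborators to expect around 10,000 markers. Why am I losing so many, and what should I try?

My best bet is the 90% call rate, which can easily remove over half of a GBS dataset. Print the count after each filter, or run it with one filter switched off at a time, and you'll know. If missingness dominates, drop the worst seedlings first and try 75 to 80%.

Next I'd suspect the parents. Sequenced only once, a heterozygous parent can be missing or called homozygous, so good markers look uninformative. The thin paternal stretches make the father worth checking: compare his depth with the mother's, and look for sites that segregate although both parents appear homozygous. Resequence them as three or four replicates each, or let Lep-MAP3 infer their genotypes from the progeny.

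Many of the 61,000 may also never have been real. Some callers overcall heterozygotes even at high genotype quality, turning monomorphic sites into rare-allele SNPs. Plot the fraction of heterozygous seedlings at each well-covered site. Mappable markers cluster near 0.5, while sites below 0.2 are probably spurious and no loss.

The 0.05 cutoff is also harsh, discarding 5% of good markers by chance, plus truly distorted regions. Try 0.001, and see whether the restored markers fill the gaps. Gaps that survive all this may simply be where the father is homozygous.

I'd tell your collaborators that 10,000 was optimistic. With 156 seedlings, recombination limits resolution, and 2,900 well-spread markers would already make a good map.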